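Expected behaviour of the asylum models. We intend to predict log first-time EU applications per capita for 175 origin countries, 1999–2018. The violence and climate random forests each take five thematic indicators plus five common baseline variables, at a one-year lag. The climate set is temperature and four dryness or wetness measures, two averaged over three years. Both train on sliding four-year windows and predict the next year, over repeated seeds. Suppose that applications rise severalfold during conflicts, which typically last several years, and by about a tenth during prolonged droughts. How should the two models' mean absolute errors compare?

The violence model should have the lower mean absolute error, both overall and in most test years. The climate model should perform close to what the baseline variables would achieve alone.

On a natural log scale, a three- to fivefold rise during conflict is about 1.1 to 1.6 units, whereas a rise of a tenth during drought is about 0.1. The violence indicators therefore have a signal more than ten times larger to capture in each affected country-year. Each window supplies roughly 700 rows, which should include enough conflict years to learn from, while the drought effect will be hard to separate from ordinary fluctuation.

The fixed one-year lag could hide the value of violence if conflicts were so brief that last year's conditions said little about this year's applications. Here they last several years, so the lagged indicators overlap most of the period of raised applications, whether people arrive within months or after two years. Timing errors will cluster around the starts and ends of conflicts. Prolonged droughts are also persistent, and two climate measures already span three years. Even a perfectly chosen climate lag would recover only about 0.1 log units in affected rows, too little to reverse the ranking.

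The overall gap will be much smaller than the conflict effect itself, because most country-years are peaceful and both models share the baseline information. The violence model's advantage should hold across seeds and be clearest for countries in continuing conflict.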